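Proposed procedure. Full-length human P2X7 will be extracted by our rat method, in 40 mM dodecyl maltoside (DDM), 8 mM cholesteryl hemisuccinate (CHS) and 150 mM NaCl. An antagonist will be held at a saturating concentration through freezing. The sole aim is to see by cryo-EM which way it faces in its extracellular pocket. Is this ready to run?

Review. Poor occupancy would be most readers' concern, but saturation answers it. The method also crosses a species boundary, and conditions tuned to one protein can leave another below its best. Human P2X7 does need more CHS than rat, about 17 mM, for dependable cytoplasmic density, so that region may well be weak here.

To mislead you, though, the loss would have to reach the feature being measured. Your pocket lies in the extracellular domain, which reconstructs nearly unchanged at the lower level. Proceed as drafted:

1. Solubilize in 40 mM DDM and 8 mM CHS for 90 minutes at 4 °C.
2. Clarify, purify and freeze with antagonist.
3. Refine the extracellular domain and fit the ligand.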